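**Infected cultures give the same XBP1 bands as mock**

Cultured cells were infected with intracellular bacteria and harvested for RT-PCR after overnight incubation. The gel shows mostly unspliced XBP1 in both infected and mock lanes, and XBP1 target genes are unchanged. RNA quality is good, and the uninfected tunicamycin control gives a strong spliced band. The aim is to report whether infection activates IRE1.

Reporting "IRE1 is inactive" could miss a sensor that is signalling to JNK through its kinase arm. Infection can reduce RTCB, which seals cleaved XBP1 RNA, so the spliced band and its targets may never rise. An uninfected positive control cannot expose this.

**Remedy**

1. Repeat with harvests at 1, 4, 8 and 20–24 hours, taking RNA and protein and including phosphatase inhibitors. Overnight sampling alone may miss the strongest signal.
2. Above all, blot phospho-IRE1 (Ser724) and total IRE1. Compute (infected phospho/total) ÷ (time-matched mock phospho/total), setting the cutoff from replicate scatter.
3. Assay RTCB, splicing and phospho/total JNK at the same times.
4. Confirm band identity and JNK's dependence on IRE1 with separate siRNAs. Compare KIRA6 (0.5 µM) with 4µ8C (25 µM), which spares kinase signalling. KIRA6 alone is inconclusive because it also suppresses the RNase and hits other targets.

**Interpretation**

Reproducibly increased phosphorylation indicates active IRE1, with splicing stated separately. Two flat readouts with sound controls mean no detectable activation. Flat splicing alone leaves the status undetermined. Published findings conflict, so test your infected cells' splicing capacity with tunicamycin before assuming a block.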